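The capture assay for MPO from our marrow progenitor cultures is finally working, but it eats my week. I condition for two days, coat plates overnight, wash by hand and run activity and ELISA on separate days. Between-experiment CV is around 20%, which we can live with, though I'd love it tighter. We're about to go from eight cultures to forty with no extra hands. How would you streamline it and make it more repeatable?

I'd separate culture from assay by freezing the harvests, then measure activity and amount on twin plates on the same day.

- Keep the two-day conditioning, but fix cell density, volume and timing, shield the medium from light, and count viable cells at harvest. Store cleared, single-use aliquots at −80°C in a 96-well layout.
- Coat and block plates in batches, dry them with a commercial stabiliser and store them sealed with desiccant at 4°C.
- Capture, wash and read activity with Amplex Red. Run the ELISA in separate wells, because the activity reaction can destroy antigen.
- Borrow a plate washer or use an eight-channel manifold, and add reagents by multichannel.
- Put aliquots of one standard lot and one pooled control medium on every plate to track drift.

Forty cultures in duplicate plus a duplicate eight-point curve fill a plate with no room for controls, so use two per assay and spread your groups across both.

Before switching, run your current eight samples both ways to check freezing and stored plates. If the pooled control holds near 10% CV while cultures still vary by 20%, put any further effort into the cultures. Peroxide generated during conditioning irreversibly inactivates secreted MPO and may add scatter, so if activity varies more than amount, try a few cultures with and without about 0.5 µM catalase, renewed daily. Your capture washes remove it before the assay. Leave it out if you want the activity that survives in untreated cultures.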